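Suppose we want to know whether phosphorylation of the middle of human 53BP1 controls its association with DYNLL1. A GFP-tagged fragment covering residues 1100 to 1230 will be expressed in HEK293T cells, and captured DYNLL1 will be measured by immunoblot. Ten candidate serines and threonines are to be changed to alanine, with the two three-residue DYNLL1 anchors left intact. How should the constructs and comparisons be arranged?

Start from what produces the band. DYNLL1 holds a strand of about eight residues, so an anchor is only part of its binding site. An alanine removes both the chance of phosphorylation and the original side chain. A fainter band could reflect either loss.

Intact anchors therefore cannot guarantee normal binding. Changing Ser-1148, five residues upstream of the first anchor, modestly reduces binding and adds to the effect of changing Thr-1171 in the second. The substitutions probably weaken the sites directly, although basal phosphorylation could contribute.

To separate the two losses, we need a comparison in which neither protein carries phosphate. That leads to the following design.

1. Map the whole stretch DYNLL1 is predicted to hold at each motif. Begin with the anchor, at least five residues upstream and a small downstream margin.
2. Mutate candidates within those stretches singly and together, since small effects can accumulate.
3. Include the parent and a control with all three residues of both anchors changed to alanine, which abolishes binding.
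4. Split each captured protein between phosphatase and mock treatment. Confirm complete dephosphorylation, for example by mass spectrometry, then measure binding of added DYNLL1.
5. Normalize to captured bait and subtract the control's background. Keep signals unsaturated so that partial losses show.

Now divide each mutant's signal by that of the equally treated parent. If the ratio stays below one after dephosphorylation, the residue itself matters. If phosphatase brings the parent down to the mutant's level and leaves the mutant unchanged, phosphate at that site probably matters.

Where a flanking change weakens binding, the first thing to try is a multi-site mutant that leaves both stretches untouched. Their boundaries are estimates, so confirm that it binds normally, and draw conclusions from it only about the sites you changed.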